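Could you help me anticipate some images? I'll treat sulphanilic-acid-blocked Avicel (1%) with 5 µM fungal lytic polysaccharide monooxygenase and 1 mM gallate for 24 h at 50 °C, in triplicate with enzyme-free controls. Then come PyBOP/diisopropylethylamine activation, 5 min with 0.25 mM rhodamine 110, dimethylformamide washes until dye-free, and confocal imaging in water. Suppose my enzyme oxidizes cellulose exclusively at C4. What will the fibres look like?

PyBOP activates carboxyl groups so that they form amides with an amine, here rhodamine 110. Blocking with sulphanilic acid caps the carboxyls already on Avicel, so the stain reports newly created ones. Oxidation at C1 supplies these, because the resulting lactone hydrolyses to an aldonic acid. Oxidation at C4 instead gives a ketone, in equilibrium with its hydrate, which PyBOP cannot turn into an amide.

Could that ketone capture the dye as an imine? Rhodamine 110's aromatic amines are poor nucleophiles, and five minutes at 0.25 mM under basic conditions gives them little opportunity. With no reducing step to fix it, any trace of imine would also tend to reverse during washing and mounting in water.

Your fibres should therefore look essentially like the enzyme-free controls: dark or faintly fluorescent, without the bright surface patches expected from a C1 oxidizer. They will look that way even if the enzyme has cut the cellulose extensively, so dark images would be fully consistent with good C4 activity.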